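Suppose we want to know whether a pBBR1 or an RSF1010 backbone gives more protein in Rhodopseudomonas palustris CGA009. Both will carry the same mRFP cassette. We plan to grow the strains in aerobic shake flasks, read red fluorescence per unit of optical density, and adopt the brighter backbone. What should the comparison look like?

The natural first attempt is to give both plasmids a kanamycin marker and assume that equal selection makes a fair contest. Consider, though, how the reading arises. Fluorescence comes from expressing cells, whereas density counts all cells. After background subtraction, the reading is therefore proportional to f × b, where f is the fluorescent fraction and b is the mean brightness of those cells. Both depend on cells having the plasmid.

Kanamycin maintains pBBR1-mRFP as well as gentamicin does, but leaves RSF1010-mRFP below one copy per chromosome in a growing culture. The contest would thus penalize RSF1010 for the choice of drug.

It follows that both backbones should carry a gentamicin marker, selected with 300 µg/mL gentamicin sulfate. RSF1010 then reaches several to tens of copies and gives severalfold more signal. Confirm this in three independent transformants by dividing marker copies by dxs copies in qPCR on total DNA.

Even then, f is only about four fifths for pBBR1 and one half for RSF1010. Measure it by flow cytometry, and choose the backbone from the gentamicin cultures.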